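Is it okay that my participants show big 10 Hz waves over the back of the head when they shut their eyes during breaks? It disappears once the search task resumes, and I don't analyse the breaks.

Yes, that's completely normal. You're seeing the alpha rhythm, which runs at about 8 to 13 Hz, is largest over the back of the head and grows when people close their eyes. It drops when they open them and attend to something, just as you describe. Its size varies a lot between people, and seeing it come and go is a good sign that you're recording real brain activity.

Since you don't analyse the breaks, there's nothing to fix. Don't add a filter to remove it, as that would distort your task responses too. If you use ICA to correct blinks, cut the breaks out first, mainly because stretching and talking make the decomposition worse. It also helps to give people a few seconds of fixation before each block, so that the first trial has a settled baseline.

It only deserves attention if long runs of alpha start appearing during the trials along with slow or missed responses. That usually means the participant is getting sleepy, and a longer break, some water and a quick chat tend to help. Otherwise, carry on as you are.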